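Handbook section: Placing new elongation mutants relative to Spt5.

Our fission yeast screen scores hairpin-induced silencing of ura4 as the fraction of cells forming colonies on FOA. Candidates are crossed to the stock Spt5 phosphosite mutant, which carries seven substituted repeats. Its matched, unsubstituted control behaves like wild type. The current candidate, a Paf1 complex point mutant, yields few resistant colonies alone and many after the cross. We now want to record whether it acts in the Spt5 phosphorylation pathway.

The stock allele lacks eleven of the eighteen native repeats. That additional mutation can convert epistasis into synergy despite a normal-looking control.

1. Integrate eighteen substituted repeats at the spt5 locus, so that only the sites differ.
2. Score all eight length, site and candidate combinations, because single mutants can agree across lengths while doubles differ sharply.
3. At each length, use single-mutant frequencies a and b to predict epistasis, max(a, b), and independence, a + b − ab.
4. Assign the pathway from the native array, because synergy confined to seven repeats depends on truncation.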